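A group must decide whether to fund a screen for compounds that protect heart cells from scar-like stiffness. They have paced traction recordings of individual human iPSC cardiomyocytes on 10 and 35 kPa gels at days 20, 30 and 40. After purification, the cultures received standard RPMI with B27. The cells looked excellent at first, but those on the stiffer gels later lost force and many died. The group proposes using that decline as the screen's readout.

**What must be settled before funding the screen?**

The group must learn whether feeding contributes to the decline. Cells returned to glucose tend to peak early and then fail, particularly on stiff substrates. Hits might therefore merely offset a stress caused by the medium.

**How should they repeat the baseline?**

They should skip glucose recovery and supply purification medium every two days through day 40. It consists of glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate. At replating, near day 17, they should add 5 µM Y-27632 and 5% KnockOut Serum Replacement for 24 hours. Because findings differ among laboratories, they need parallel glucose cultures at both stiffnesses for the entire period.

**What result would justify going ahead?**

A stiffness-dependent deficit that persists in lactate would support the screen. If force simply levels off, they should rethink a readout based on decline. They should compare geometric means of each cell's force divided by its day 20 value, with retention alongside, because weak cells dropping out can imitate improvement.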